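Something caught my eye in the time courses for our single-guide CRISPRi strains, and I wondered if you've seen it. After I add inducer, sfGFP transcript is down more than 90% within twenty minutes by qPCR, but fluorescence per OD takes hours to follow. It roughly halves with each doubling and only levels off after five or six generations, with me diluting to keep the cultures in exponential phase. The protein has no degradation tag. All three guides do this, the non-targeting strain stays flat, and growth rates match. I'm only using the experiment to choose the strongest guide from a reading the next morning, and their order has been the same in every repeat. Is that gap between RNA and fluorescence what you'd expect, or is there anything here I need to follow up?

Yes, that's exactly what you'd expect, and nothing here needs following up. CRISPRi stops transcription quickly and the existing mRNA decays within minutes, but untagged sfGFP is so stable that it disappears essentially only through dilution by growth. Fluorescence per OD therefore halves with each doubling until it reaches the level set by residual expression and background. Five or six generations leaves about 2 to 3% of the starting protein, which fits your plateau.

Your flat non-targeting control, matched growth rates and repeatable order all support using the next-morning reading to choose a guide. For that reading:

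- Dilute enough at induction to allow at least seven or eight doublings. Going 1:1,000 into medium with inducer gives about ten, so leftover GFP is negligible.
- Subtract the fluorescence per OD of a strain without GFP if you want to quote fold repression, since autofluorescence makes strong guides look more alike.

Go ahead with the guide that consistently gives the lowest signal. If you later use it to time a phenotype, allow a similar lag for any stable target protein.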